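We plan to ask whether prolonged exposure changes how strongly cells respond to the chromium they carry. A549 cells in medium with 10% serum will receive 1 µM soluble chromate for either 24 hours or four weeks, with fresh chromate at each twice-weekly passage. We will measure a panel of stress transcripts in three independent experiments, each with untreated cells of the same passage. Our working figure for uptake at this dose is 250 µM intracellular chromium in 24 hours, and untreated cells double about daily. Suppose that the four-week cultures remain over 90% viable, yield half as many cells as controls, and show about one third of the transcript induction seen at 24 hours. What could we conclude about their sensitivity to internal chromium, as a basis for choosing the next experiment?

One third of the induction would suggest reduced sensitivity only if the four-week cells carry at least comparable chromium, so the question is what sets their burden.

Chromate enters through anion transporters and is trapped by reduction to Cr(III), while growth dilutes it. With constant uptake and daily doubling, cells reach half their plateau in one day, giving an eventual 250/0.5 = 500 µM. If the halved yield applies to each passage, they make 2.5 doublings instead of 3.5, and the plateau becomes about 500 × 3.5/2.5 = 700 µM. If it is cumulative, they have lost just one doubling in 28. Either way, they would seem to respond less to more chromium.

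However, constant uptake is the weak assumption. Four weeks of growth-limiting exposure favours cells that admit less chromate, through transporter regulation or selection. High viability argues against dying cells explaining the weak induction, but does not exclude earlier selection. The medium could also become depleted between feeds in dense cultures. Your 250 µM figure describes previously unexposed cells, and a burden near 250/3 ≈ 83 µM could explain the result with unchanged, proportional sensitivity. Matched controls dispose of passage effects, but not this possibility.

Even a high total could mislead, because stress arises largely from reduction of incoming chromate and the resulting damage, whereas much old, bound Cr(III) may be comparatively inert.

You could therefore conclude that the response to the same external dose is weaker, but not yet that sensitivity to internal chromium has fallen. I am confident of that limit, and tentatively expect reduced uptake to contribute.

Next, challenge four-week and matched untreated cells with a short chromate dose series, measuring transcripts and chromium by ICP-MS before and after. Match the time since feeding and normalize chromium to cell volume. Less induction for the same newly acquired chromium would support reduced sensitivity.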